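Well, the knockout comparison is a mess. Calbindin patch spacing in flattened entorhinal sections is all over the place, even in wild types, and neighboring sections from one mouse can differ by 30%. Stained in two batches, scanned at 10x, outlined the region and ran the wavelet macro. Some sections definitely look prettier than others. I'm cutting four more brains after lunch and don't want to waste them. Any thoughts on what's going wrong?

My best bet is flattening and cutting angle. The patches lie in a thin sheet in layer 2, so oblique or deeper sections catch only fragments, which the macro still measures. A 30% difference between neighbors is almost certainly technical.

Before cutting, overlay a few discordant pairs using their vessels and measure center to center distances by hand.

- If patches fade or drop out across a section, it's the plane. Measure only where layer 2 is well sampled.
- If the vessel distances differ too, it's stretching or shrinkage. Standardize mounting and drying.
- If hand measurements agree but the macro doesn't, subtract background, mask tears, and check pixel size and wavelength limits.
- If differences follow staining batch, stain both genotypes together from now on.

This afternoon, cut one wild type first and hold the other three, if fixed, until you've seen it stained. Flatten with identical spacers and fixation times. Freeze the tissue against a platform you've already faced with the blade, so the pia lies parallel to the cut. Keep every section in order at your usual thickness, and photograph the block face as a distortion reference.

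Select sections blind to genotype and report one value per mouse. If the macro stays erratic, use nearest neighbor distances between marked patch centers.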